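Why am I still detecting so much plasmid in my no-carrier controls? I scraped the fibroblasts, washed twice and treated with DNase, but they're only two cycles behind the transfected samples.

My best bet is the scraping. It tears fibroblast membranes, letting plasmid in before they reseal and protect it from DNase. Scrape loading is an established delivery method, and you washed only afterwards. Next time, wash the attached monolayer three times, digest on the plate, then lift with trypsin and wash again in a fresh tube.

The next candidate is incomplete digestion. DNase I needs magnesium and calcium, so it works poorly in plain PBS or with EDTA. Try 100 U/mL for 30 minutes at 37°C in an isotonic buffer containing 5 mM magnesium and 1 mM calcium, then stop with EDTA and wash before lysis. The third possibility is plasmid contamination during extraction or PCR setup, which calls for fresh reagents and a separate bench.

One small experiment will separate these. Add plasmid to cold cells and harvest immediately, comparing your current method with the trypsin method. Alongside, run a cell-free plasmid digest, cells that never saw plasmid and a water blank. Signal mainly after scraping implicates the harvest, surviving cell-free plasmid implicates the DNase, and positive blanks mean contamination.

If background is low but the gap remains about fourfold, check transfection efficiency with a GFP reporter. Expression is also your best fallback readout, since qPCR counts plasmid stranded in endosomes.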